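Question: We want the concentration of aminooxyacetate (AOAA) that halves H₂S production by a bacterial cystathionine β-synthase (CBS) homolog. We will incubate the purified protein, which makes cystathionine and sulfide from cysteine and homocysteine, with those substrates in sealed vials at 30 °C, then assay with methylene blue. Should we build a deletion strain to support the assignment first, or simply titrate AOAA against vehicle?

Best answer: Escaping gas is the usual objection, but your vials are sealed.

You are reading one enzyme's activity from an inhibitor's effect, which misleads when the inhibitor also reaches something else feeding the signal. The peptide GsMTx-4, for instance, can exaggerate the role of force-sensitive channels in clotting because it also inhibits a platelet ATP receptor. In *Shewanella oneidensis*, whose CBS homologs are really cysteine synthases, AOAA raises H₂S even in rich medium, most likely by stopping CysK from consuming it.

That reversal needs separate producing and consuming enzymes. Your vial holds one protein, a true CBS that produces sulfide, so a deletion would add nothing. Titrate AOAA against vehicle in twofold steps, sample while production is linear, and fit the curve for the half-inhibitory concentration.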